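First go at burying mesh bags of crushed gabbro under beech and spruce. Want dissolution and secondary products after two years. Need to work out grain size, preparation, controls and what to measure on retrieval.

I'd use a 63 to 250 µm fraction, with about 5 g in each flat, heat-sealed 5 × 5 cm bag of 25 to 30 µm nylon mesh. That admits hyphae but excludes most roots. Finer rock reacts faster but escapes, confounding mass loss.

- Wet-sieve, sonicate until the rinse clears, dry at 40 °C and weigh to 0.1 mg. Check for calcite, and archive plenty for comparison.
- Bury bags at one depth, about 5 cm into the mineral soil, inserted sideways into undisturbed pit walls. Aim for five plots per species on matched soil, with three bags per plot per retrieval, and record soil pH.
- Include quartz bags to reveal material arriving from the soil, and bags buried and immediately lifted to measure handling loss. Add 1 µm mesh bags if fungal effects matter, though they wet differently.
- On retrieval, keep bags cool, reserve some grains for SEM-EDS, and save all fines. Measure dry mass, carbon, exchangeable cations, and oxalate- and dithionite-extractable Fe, Al and Si alongside the archived rock. Run XRD on the fines.
- Report archived and retrieved yields side by side. Even washed rock can lose extractability as it weathers, probably as crushed surfaces dissolve, so subtraction can hide new precipitates. Compare beech with spruce at equal burial times, and confirm secondary products by SEM-EDS or XRD.

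Bulk losses may be within error after two years, so add polished gabbro chips, partly masked, and measure surface retreat by interferometry. Etch pits and coatings will probably be the clearest evidence. Bury spare sets for years one and four, and tether everything to mapped stakes with fishing line.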